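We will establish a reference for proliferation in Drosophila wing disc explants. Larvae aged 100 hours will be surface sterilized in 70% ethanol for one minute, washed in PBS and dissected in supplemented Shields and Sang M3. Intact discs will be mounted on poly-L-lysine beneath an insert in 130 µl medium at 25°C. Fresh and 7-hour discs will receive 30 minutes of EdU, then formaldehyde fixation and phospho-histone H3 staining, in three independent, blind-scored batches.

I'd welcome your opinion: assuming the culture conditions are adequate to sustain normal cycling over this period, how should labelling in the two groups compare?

Labelling should be about the same in fresh and 7-hour discs, with similar EdU-positive fractions and similar, much smaller, proportions of phospho-histone H3-positive cells.

Could preparation itself cause lasting damage that appears only during culture? That is unlikely here. The larval cuticle shields the discs during one minute in ethanol, the ethanol is washed away before dissection, and only intact discs are mounted. Both groups also undergo the same handling. Any brief disturbance from dissection should be minor by seven hours in adequate medium.

Wing discs at 100 hours are still proliferating, and their developmental slowing over seven hours is modest. Any difference should be comparable to the variation between batches.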